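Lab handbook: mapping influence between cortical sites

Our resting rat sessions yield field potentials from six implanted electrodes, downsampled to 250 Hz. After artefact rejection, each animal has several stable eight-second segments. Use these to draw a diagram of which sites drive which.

1. Compute partial directed coherence (PDC) against at least 100 phase-randomised surrogates. Treat it as provisional, because a few nonlinear couplings can create significant false links throughout the network.
2. Run partial mutual information on mixed embedding (PMIME), covering all plausible delays, because it accommodates nonlinearity. Nonzero scores are links.
3. If PDC is much denser and disagrees strongly, distrust all of it, because errors spread to linear parts.
4. Consider band-limited coupling, which can defeat PMIME. If it is also nonlinear, report the network as unresolved.
5. Simulate known networks resembling yours, because evidence for this advice is mixed.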